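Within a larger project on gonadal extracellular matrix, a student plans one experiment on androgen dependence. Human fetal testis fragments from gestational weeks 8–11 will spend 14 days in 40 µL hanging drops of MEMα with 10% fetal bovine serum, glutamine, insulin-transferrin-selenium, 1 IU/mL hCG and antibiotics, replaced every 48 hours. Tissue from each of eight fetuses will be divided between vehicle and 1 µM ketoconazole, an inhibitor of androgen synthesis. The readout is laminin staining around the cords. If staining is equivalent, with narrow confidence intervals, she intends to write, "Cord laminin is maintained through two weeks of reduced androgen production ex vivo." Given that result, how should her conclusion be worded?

I can take the equivalence itself seriously, because dividing each fetus's tissue between treatments controls for age and donor, and narrow intervals answer the worry about having only eight. Laminin laid down before culture may simply persist, but "maintained" doesn't claim new synthesis. The vehicle, insulin and antibiotics are common to both arms, and I see no reason for them to change the wording.

Serum brings some steroids of its own, which could keep androgen receptors partly occupied. That would trouble me if she claimed androgen independence, but her sentence speaks only of production. Ketoconazole also inhibits other cytochrome P450 enzymes, though that would matter mainly if staining had changed.

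What I keep returning to is "reduced androgen production", since laminin is the only thing measured. Can I safely infer it from the dose? Ketoconazole is lipophilic and binds strongly to albumin, so 10% serum will leave less than the nominal 1 µM free, and a 40 µL drop offers little reserve against uptake by tissue and plastic. That concentration is not so far above what inhibits CYP17A1 that I can ignore these losses. Meanwhile, the hCG that supports the Leydig cells also drives substrate supply and steroidogenic enzyme expression, which could offset a partial block over fourteen days, though results on this masking differ between laboratories. Changing the medium renews the drug, but renews that stimulus too. Production may well fall, yet it could also stay near control levels, and equivalent staining cannot tell me which happened.

I would have her write, "Cord laminin staining was equivalent after 14 days ex vivo with 1 µM ketoconazole or vehicle; suppression of androgen production was not verified." Inadequate suppression is a real risk in this medium, although I can't say that it would occur. I am confident that staining alone cannot support her original wording.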